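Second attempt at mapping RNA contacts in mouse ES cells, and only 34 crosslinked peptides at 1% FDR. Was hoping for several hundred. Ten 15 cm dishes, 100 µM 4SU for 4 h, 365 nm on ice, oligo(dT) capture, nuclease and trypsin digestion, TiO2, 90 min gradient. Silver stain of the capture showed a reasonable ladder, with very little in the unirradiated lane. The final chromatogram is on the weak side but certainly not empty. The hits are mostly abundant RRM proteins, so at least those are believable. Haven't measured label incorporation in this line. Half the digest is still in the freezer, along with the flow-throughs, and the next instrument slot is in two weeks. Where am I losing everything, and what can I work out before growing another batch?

My first suspect is low 4SU incorporation, followed by search settings and losses at TiO2. Four hours is short compared with the usual overnight labelling, and a good ladder needs far less material than site mapping does. Your clean control and RRM hits suggest the capture works.

Start with the search, because it's free. Use a 4SU preset in NuXL, allowing up to three nucleotides and hydrogen sulfide loss, which gives a 306.025 Da mononucleotide adduct. Add its diphosphate form (C9H12N2O11P2, +385.9916 Da) if it's missing. If your nuclease was P1, this can be the commonest adduct, and allowing longer RNAs won't cover it. A phosphopeptide carrying the monophosphate weighs the same, so check the fragments of new matches. A large jump in hits would identify the problem. Also check MS2 injection times: if most reach the limit, you're short of ions.

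Next, measure incorporation using one small plate. Compare no label, your current condition, 200 µM for 4 hours, and 100 µM for 12 to 16 hours, watching growth and morphology because ES cells can be sensitive. Biotinylate the RNA with MTSEA-biotin and dot blot equal amounts, ideally beside RNA from HEK293 cells labelled overnight. If your current condition is much weaker, adopt the strongest one the cells tolerate. If it's comparable, suspect the enrichment.

For that, run a little frozen digest on a urea gel with SYBR Gold. A smear means the RNA needs more nuclease, since long adducts go unidentified. Free nucleotides also compete for TiO2, so desalt on C18 first. Load in 80% acetonitrile, 5% TFA and 1 M glycolic acid, elute with 1% ammonia, and acidify promptly. Treat half the remaining digest and the TiO2 flow-through this way.

Use your slot for those two samples and a little unenriched digest, injecting most of each enrichment and allowing 120 to 200 ms for MS2. Plenty of crosslinks from the flow-through means the first enrichment missed them. If both are sparse despite a healthy input, too few crosslinks formed.

In that case, measure the lamp's output and aim for 0.2 to 0.4 J/cm² with lids off before adding dishes. If this line labels poorly, fall back on 254 nm without 4SU, changing the adduct list to match.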